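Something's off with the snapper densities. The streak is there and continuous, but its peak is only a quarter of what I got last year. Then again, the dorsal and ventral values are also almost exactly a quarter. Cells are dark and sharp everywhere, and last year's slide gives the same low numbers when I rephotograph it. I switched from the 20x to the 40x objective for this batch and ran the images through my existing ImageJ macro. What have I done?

You've almost certainly left the 20x calibration in the macro. With the same camera, a 40x image covers half the width and half the height, so it holds a quarter as many cells. Divide that count by the old field area and every density comes out at a quarter of its true value. Last year's slide dropping by the same amount clears the fish and the staining.

Open the macro and look for a Set Scale or setVoxelSize line, or a hard-coded field or counting frame area. Also check whether Global is ticked under Analyze > Set Scale, since that can override each image's own calibration. To confirm, photograph a stage micrometer at both magnifications with your usual camera adapter and binning. The 40x value in micrometres per pixel should be half the 20x one. If there's no micrometer handy, a haemocytometer grid will do.

You shouldn't need to retake any images. If you count by hand within the macro, just recalculate from the raw counts using the correct area, which will be very close to multiplying by four. If detection is automatic, rerun the batch, because cells are now twice as wide and have four times the area in pixels. Size limits set in pixels need multiplying by four, and blur or background subtraction radii need doubling. Limits in square micrometres can stay once the scale is right. Any soma sizes from this batch need correcting too.

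Then run the same patch of last year's slide at both magnifications and check a few detection overlays by eye. If the 40x densities remain a little low, look at edge handling, since discarding every cell that touches a border costs more in a smaller field. Counting cells on two edges and excluding those on the other two fixes that.

To stop it happening again, have the macro ask for the objective and write the pixel size and frame area beside every count.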